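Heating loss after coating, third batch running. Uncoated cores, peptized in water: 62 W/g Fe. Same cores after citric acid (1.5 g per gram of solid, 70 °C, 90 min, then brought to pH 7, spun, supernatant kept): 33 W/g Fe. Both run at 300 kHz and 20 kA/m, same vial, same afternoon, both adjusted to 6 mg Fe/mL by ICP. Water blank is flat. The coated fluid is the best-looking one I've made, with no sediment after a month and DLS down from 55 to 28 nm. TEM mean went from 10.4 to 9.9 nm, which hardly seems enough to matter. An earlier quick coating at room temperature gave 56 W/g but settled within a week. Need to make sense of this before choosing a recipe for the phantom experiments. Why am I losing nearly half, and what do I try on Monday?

My best bet is that hot citric acid etched your cores, leaving iron citrate and fragments below about 3 nm that ICP counts but that barely heat. Going from 10.4 to 9.9 nm is already about 14% of the volume, if the difference is real, and TEM misses cores that dissolved entirely. Your spin then kept this iron while discarding particles, raising its share further.

The other likely contributor is the loss of clusters and larger cores. The DLS drop suggests you broke up or spun out clusters, which can heat better than separate 10 nm cores.

On Monday, run magnetization curves to 5 T on known volumes of both fluids, frozen at 250 K. Subtract the water and holder background and extrapolate the high-field line to zero field, which excludes paramagnetic iron. With cores this similar, the coated intercept divided by the uncoated one, each per gram of iron, estimates the magnetic fraction, F. Then 33/F is your heating per gram of magnetic iron.

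- If that is near 60 W/g, the surviving cores heat normally.
- If F is near one, suspect size selection or declustering. On the next batch, measure before and after the spin, and spin more gently if the loss occurs there.
- In between, both probably contribute.

Also put some coated fluid through a 10 kDa centrifugal filter and run ICP on the feed and filtrate. A yellow filtrate is an early hint, and dissolved iron would need to be about 2.8 of your 6 mg/mL to explain everything. Wash the retained particles three or four times with 1 to 2 mM sodium citrate at pH 7, then remeasure iron and heating. If heating returns to 55 to 60 W/g, you only need to add that wash. The filter can retain fragments, so poor recovery doesn't rule out etching.

Alongside that, try a milder coating with 0.2 to 0.3 g of citric acid per gram, adjusted to about pH 5 before adding, at 60 to 70 °C for 20 to 30 minutes. Neutralize, spin lightly and wash. Your fallback is the room temperature recipe, washed to remove excess salt and used fresh.

For the phantoms, choose by heating at equal total iron in a small piece of the actual gel. Gelling restricts particle rotation, so any advantage the clusters have in water may shrink, and the fluid only needs to stay dispersed until the gel sets.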